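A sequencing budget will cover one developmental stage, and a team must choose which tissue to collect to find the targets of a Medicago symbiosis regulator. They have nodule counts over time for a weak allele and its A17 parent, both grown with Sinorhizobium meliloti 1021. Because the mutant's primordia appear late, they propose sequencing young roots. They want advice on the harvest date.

The date depends on the stage assignment, which depends on the pairing. For strain s, define D(s) as mutant minus wild-type time to primordia. This contains any extra lag that a suboptimal partner causes only in the mutant, so neither controls nor replication remove it. Before sequencing, measure D(1021) and D(WSM419) in parallel at equal density, following nodules until pink. WSM419 is highly compatible, so D(1021) − D(WSM419) estimates the strain-dependent lag, which existing evidence is too sparse to predict. If both delays persist, harvest early. If WSM419 leaves only a maturation defect, harvest its maturing nodules.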